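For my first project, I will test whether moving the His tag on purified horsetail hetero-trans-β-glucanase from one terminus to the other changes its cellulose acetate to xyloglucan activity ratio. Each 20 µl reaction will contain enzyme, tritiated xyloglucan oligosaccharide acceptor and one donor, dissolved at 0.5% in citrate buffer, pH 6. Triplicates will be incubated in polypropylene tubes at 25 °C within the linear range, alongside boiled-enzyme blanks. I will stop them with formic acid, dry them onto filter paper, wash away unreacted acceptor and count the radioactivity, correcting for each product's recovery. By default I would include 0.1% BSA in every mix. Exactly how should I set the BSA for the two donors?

The BSA is there to keep a dilute, purified enzyme from being lost on surfaces, which matters in 20 µl because there is a lot of tube wall relative to the volume. Both of your donors are used in the same polypropylene tubes, so both reactions need that protection. Leaving it out of either could make adsorption look like a donor preference, particularly if your two constructs stick differently.

You might worry that BSA affects the donors unequally. With insoluble cellulose, that would be a serious consideration, since BSA can block sites on the fibres that would otherwise trap enzyme. Your cellulose acetate is dissolved, however, as is your xyloglucan, so neither presents a solid surface to block. Weak association between BSA and the acetylated polymer is conceivable, but you have five times as much donor as BSA by mass, and both constructs will meet the same mixture. A common effect on donor availability should largely cancel when you compare their ratios.

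BSA could also carry some label onto the paper or alter how much product stays there. Each reaction contains only 20 µg of it against 100 µg of donor, and it has no particular affinity for a neutral oligosaccharide. Your boiled-enzyme blanks contain the same BSA and will account for retained acceptor, while your recovery correction deals with the different retention of the two products. Finally, any modest difference in active enzyme concentration between the preparations cancels within each ratio, because you are working in the linear range.

There is little risk that BSA will create or hide a tag effect in this design, so keep your default. Use 0.1% w/v final (1 mg/ml, or 20 µg per reaction) with both donors, for both constructs and their blanks.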